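Electrodeposition is meant to trap living bacteria in a gel. An electrode oxidizes a dissolved mediator, which then crosslinks a polymer. When mediator is scarce, longer runs pass more charge yet make almost no gel, probably because the bacteria intercept the oxidant.

A lysate assay is meant to show that a purified oxygenase works, using partner proteins from broken cells. Generous doses of enzyme can depress the rate, probably by tying up partners needed for complete complexes. In both methods, a necessary ingredient seems to divert something in short supply.

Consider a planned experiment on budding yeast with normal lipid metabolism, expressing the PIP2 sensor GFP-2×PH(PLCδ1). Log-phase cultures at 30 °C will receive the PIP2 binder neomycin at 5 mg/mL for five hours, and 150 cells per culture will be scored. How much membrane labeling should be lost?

Here too, an indispensable component takes a share of what the process under study requires, and the poorer competitor will seem feeble. PIP2 is the counterpart of the oxidant or partner proteins. The sensor, like the bacteria or surplus enzyme, probably keeps it from the intended user, neomycin. Expect almost no loss, even though this treatment disrupts PIP2-dependent signaling.

The first two methods benefit from more of the scarce material. This assay, as a matter of experience with one compound, benefits from less. Induce myristoylated PI3K p110α, which converts some PIP2 to PIP3, by adding 2% galactose to raffinose cultures for five hours, with and without neomycin. Confirm that enzyme alone leaves intermediate labeling. Sequestration predicts a steeper decline than in a kinase-dead control. Corroborate this without the sensor, using soluble p110α, which is harmless alone but should worsen growth on 2–5 mg/mL neomycin.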